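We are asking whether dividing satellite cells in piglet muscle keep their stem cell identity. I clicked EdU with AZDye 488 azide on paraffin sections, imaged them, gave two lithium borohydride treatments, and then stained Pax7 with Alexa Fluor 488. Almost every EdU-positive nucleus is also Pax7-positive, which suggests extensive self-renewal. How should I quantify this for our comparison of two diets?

Reporting self-renewal now could mean counting leftover EdU as Pax7. Clicked AZDye 488 can remain bright after both treatments, although antibody-bound Alexa Fluor 488 bleaches readily. Set these counts aside and stain adjacent sections with Pax7 in a spectrally separate channel. Alternatively, image green Pax7 first, bleach it, verify that it has gone, and click last, which works normally after borohydride. Persistence has been described only qualitatively in mouse paraffin tissue, so also repeat your original sequence without anti-Pax7. Any labeled nuclei that still score positive are false calls.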